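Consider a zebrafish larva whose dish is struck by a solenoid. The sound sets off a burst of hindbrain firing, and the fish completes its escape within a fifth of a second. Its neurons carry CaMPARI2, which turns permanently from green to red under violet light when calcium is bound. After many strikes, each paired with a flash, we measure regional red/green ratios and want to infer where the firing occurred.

Let C(t) be the convertible fraction at time t after the strike. For modest conversion, red gained is proportional to irradiance times the integral of C(t) across the flash. The flash should therefore cover C's peak.

Firing precedes calcium buildup, which precedes the protein's change of state, so that peak can trail the movement. This probably explains why onsets at 250 ms label weakly and erratically. Begin a 250-ms flash 500-750 ms after the strike.

The mechanism is unproven and laboratories disagree, so compare 250, 500, 750 and 1,000 ms in known auditory regions yourself.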